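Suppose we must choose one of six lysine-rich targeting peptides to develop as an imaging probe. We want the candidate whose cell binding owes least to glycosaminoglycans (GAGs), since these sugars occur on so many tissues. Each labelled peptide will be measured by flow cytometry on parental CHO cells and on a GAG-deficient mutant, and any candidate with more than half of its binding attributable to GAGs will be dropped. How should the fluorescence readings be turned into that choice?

The usual score is the parent's signal minus the mutant's, divided by the parent's. Its flaw is that it treats every cell in the mutant flask as deficient.

Let P be the background-corrected mean of parental cells and N that of truly deficient cells. The score we want is S = (P − N)/P.

Now let a fraction f of the mutant culture make heparan sulfate (HS), and assume that those cells bind like the parent. A mean weights each population by its abundance, so the culture reads

M = fP + (1 − f)N.

It follows that P − M = (1 − f)(P − N), and the observed score is (1 − f)S.

At f = 0.9, a peptide with a true score of 0.8 scores 0.08. Indeed, once f exceeds one half, every candidate passes our cutoff. Nor can f be taken from an earlier passage, because positive cells can go from a minority to most of a culture in weeks. That behaviour is known from one pgsB-618 stock and is reason to check ours.

We therefore need f near zero when we measure.

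1. At the assay passage, trypsinise both lines and allow an hour's recovery.
2. Stain with anti-HS antibody, including a viability dye and a secondary-only control.
3. Inspect the live-cell histograms. A positive parent and uniformly negative mutant justify the usual score.
4. Replace a mixed stock with a verified one, or seed 0.5–1 cell per well, confirm single colonies by microscopy, stain about twenty clones and promptly freeze a negative and a positive one.
5. Measure each peptide on the verified pair on ice. Subtract each line's unstained median, then take positive minus negative and divide by positive.

The score remains an estimate, since clones can differ in other ways, and the mutation also removes chondroitin and dermatan sulfate. Apply the cutoff and choose the probe using only scores from the verified pair.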